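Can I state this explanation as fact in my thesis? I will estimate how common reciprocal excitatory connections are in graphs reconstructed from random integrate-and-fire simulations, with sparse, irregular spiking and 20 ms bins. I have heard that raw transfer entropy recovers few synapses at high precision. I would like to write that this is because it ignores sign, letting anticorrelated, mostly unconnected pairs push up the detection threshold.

Yes, for networks like yours. The measure does ignore sign, and those pairs do crowd the top and raise the threshold. Restricting the graph to positive correlations can deliver seven to nine times as many connections at 80% precision. That matters for reciprocity, where you must detect both directions.

Don't extend the claim to living tissue without checking, or describe the negative pairs as inhibitory, which their sign doesn't establish. Even excitation can come out negative at an unsuitable lag. With finely timed spikes and mixed delays, first view 1 ms cross-correlograms and try signing at each peak, verifying that in simulation.

For your binned data, tally source states against next-bin target states, with 1 for firing, and retain each direction only where n11·n00 − n10·n01 is positive. Reduce skewness with the best power transform, then regress out the source's average outgoing score multiplied by the target's average incoming score, leaving out the pair concerned.

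Keep your sentence, begin it with "In these simulated networks", and count reciprocal pairs in the corrected graph.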